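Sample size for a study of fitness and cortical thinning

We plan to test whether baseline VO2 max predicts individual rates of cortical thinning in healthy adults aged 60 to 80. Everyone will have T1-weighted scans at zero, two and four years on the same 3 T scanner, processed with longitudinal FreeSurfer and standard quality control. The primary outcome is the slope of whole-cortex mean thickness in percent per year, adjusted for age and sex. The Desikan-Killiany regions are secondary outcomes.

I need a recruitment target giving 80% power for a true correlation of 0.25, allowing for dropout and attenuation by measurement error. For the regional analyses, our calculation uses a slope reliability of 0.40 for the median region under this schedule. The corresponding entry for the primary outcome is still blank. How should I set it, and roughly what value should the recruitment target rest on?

Slope reliability is true slope variance divided by that variance plus error variance. With scans at zero, two and four years, the slope's error variance is the single-visit error variance divided by eight. It is tempting to assume that averaging 68 regions nearly removes this error and lifts 0.40 to 0.90, but that requires independent regional errors.

FreeSurfer places boundaries using image contrast. Head motion, hydration, positioning and scanner drift can shift those boundaries across much of the cortex together, producing apparent thinning that survives averaging. Using one scanner removes differences between machines, longitudinal processing reduces segmentation noise, and quality control removes bad scans, but subtle shifts between visits remain. Averaging also discards region-specific true change, so the numerator shrinks along with the error. Whole-cortex reliability could therefore be better than the regional figure, or hardly different.

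For illustration, a single-visit error of 1% gives a slope error of 0.35% per year. If true slopes have a standard deviation of 0.3% per year after age and sex adjustment, reliability is about 0.42. An error of 0.7% raises it to about 0.60. These are assumed inputs, but they show how little shared error it takes to keep reliability modest.

The observable correlation is 0.25 times the square root of reliability. At 0.40 that is 0.158, requiring about 312 completers for 80% power at a two-sided 5% level. At 0.60 you need about 207, while assuming 0.90 would suggest only 137 and leave you with under 50% power if 0.40 were right.

I would enter 0.40 for the primary outcome too. I am confident that a large averaging bonus is unsafe to assume, though much less sure of the exact value. Assuming VO2 max reliability of 0.90 and 20% total dropout, you need about 350 completers, so recruit roughly 440. Lower that only if whole-cortex slopes from comparable longitudinal data, ideally those behind your regional figure, show better reliability in a mixed model. Same-session rescans would miss the variation between visits and flatter the estimate.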